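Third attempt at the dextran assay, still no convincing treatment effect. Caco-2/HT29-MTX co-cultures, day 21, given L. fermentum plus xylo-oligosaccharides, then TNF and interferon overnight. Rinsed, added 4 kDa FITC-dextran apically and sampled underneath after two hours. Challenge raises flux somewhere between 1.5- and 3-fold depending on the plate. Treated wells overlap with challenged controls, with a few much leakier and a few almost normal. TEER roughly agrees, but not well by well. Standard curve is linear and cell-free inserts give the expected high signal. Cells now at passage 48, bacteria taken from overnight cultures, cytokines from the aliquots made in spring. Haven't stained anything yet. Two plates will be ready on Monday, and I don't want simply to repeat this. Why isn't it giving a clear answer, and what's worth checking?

My best bet is that a weak, variable challenge and uneven monolayers are hiding any effect. A 1.5-fold window leaves little to rescue, and the very leaky wells suggest local damage from rinsing or too many bacteria. Dextran can pour through small holes, so it needn't match TEER exactly.

Use Monday's first plate to fix the challenge. Compare spring and fresh cytokines, priming basolaterally with 10 ng/mL interferon gamma for 24 hours, then adding TNF at 10 or 50 ng/mL for 24 to 48 hours. Include untreated wells and look for a consistent threefold rise.

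Keep the second plate fed until you know the result. Then compare untreated, challenge alone, and challenge plus sugar with washed bacteria in tenfold steps from 10^4 to 10^7 CFU/mL, adding unchallenged bacterial controls. Lactobacilli multiply overnight with sugar, and a low inoculum can protect where a heavy one fails, though that may not hold for your strain and cytokines. Plate the inoculum and measure final apical pH, but choose the dose by flux under challenge, since protective wells can be acidic too. If treatment adds leakiness, lower the dose or limit exposure to four hours.

Exclude poor inserts by baseline TEER before randomising, and rinse gently with warm HBSS containing calcium and magnesium. Afterwards, fix the inserts and stain for ZO-1 and nuclei, since bare patches distinguish damage from junctional opening.

If the challenge stays weak, thaw earlier passages and test for mycoplasma, as co-cultures drift. If it becomes consistent and treatment still overlaps at every dose, this pairing probably doesn't protect under these conditions.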